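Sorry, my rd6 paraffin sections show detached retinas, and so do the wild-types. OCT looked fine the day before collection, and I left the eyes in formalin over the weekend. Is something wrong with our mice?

Your mice are almost certainly fine. Detachment in both genotypes, a day after normal OCT, is a preparation artefact. Formalin penetrates whole eyes slowly and stabilizes them poorly, so the retina pulls away from the RPE as the tissue shrinks during processing. The fixative is a likelier culprit than the weekend itself.

You can confirm this on your existing slides. Artefactual gaps are empty, often with torn outer segments or RPE pigment stuck to their tips, whereas real detachments tend to contain proteinaceous fluid and have reactive RPE underneath. Some subretinal macrophages and shortened outer segments are expected in rd6 anyway.

For the next batch, I would do the following:

1. Mark the superior cornea for orientation, then enucleate straight after euthanasia with curved forceps behind the globe. Leave a stub of nerve and avoid squeezing, which can itself detach the retina.
2. Put the intact eye into at least 20 volumes of Davidson's (Hartmann's) fixative for 18 to 24 hours at room temperature. This is the change most likely to solve it.
3. Transfer to 70% ethanol, where eyes can safely wait over a weekend. Longer in Davidson's makes the lens hard and brittle.
4. Ask for a gentle small-tissue cycle with graded alcohols, around 30 to 45 minutes per step, to limit shrinkage.
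5. Cut at 4 to 5 µm from a chilled, moistened block and float briefly at about 40°C, since overspreading pulls the layers apart.

Try two or three spare wild-type eyes first. If they still separate, look at the block face: a gap already there points to collection, fixation or processing, while one seen only on slides points to sectioning. If your antibodies dislike Davidson's, fix eyecups in 4% paraformaldehyde for one to two hours, cryoprotect in sucrose and cut frozen sections.

Keep the current blocks. You can still count outer nuclear layer rows in well-oriented regions, though I wouldn't trust outer segment lengths.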